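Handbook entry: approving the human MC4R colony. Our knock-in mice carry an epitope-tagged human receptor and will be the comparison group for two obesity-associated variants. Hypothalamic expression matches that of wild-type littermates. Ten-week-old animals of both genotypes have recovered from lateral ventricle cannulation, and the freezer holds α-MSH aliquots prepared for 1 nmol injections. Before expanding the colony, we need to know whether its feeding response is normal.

A quick test at 1 nmol could approve a defective line, because excess agonist lets an insensitive receptor suppress feeding fully.

1. Use α-MSH. Mice do not make β-MSH, so it could miss a defect that matters to them.
2. Find the smallest reliably effective dose in littermates, using three- to fivefold steps. This matters most, since differences shrink as responses approach their ceiling.
3. Give both genotypes vehicle, that dose and five times more. The higher dose shows whether the receptor can respond. Try 40 and 200 pmol, delivered as 2 µL of 20 and 100 pmol/µL. Support for these amounts is thin, so follow your pilot.
4. Inject two hours before darkness and divide five-hour intake by individual baseline to allow for differing appetites.
5. Test the genotype-by-dose interaction, because separate significance tests do not compare genotypes. A deficit only at the low dose indicates reduced sensitivity, to which the tag could contribute. Uniformly maximal responses mean you must go lower.
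6. Track body weight, since weak signaling can cause obesity despite normal expression.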